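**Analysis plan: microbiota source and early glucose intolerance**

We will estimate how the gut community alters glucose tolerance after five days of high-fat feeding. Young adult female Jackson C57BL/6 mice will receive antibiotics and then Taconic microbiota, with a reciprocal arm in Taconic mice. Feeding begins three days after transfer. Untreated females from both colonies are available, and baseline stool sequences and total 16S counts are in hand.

Each Jackson recipient will live with one Taconic donor, which yields a donor-like community in roughly one day. Gavaged faeces or caecal contents need about a week, which would confound diet with ongoing colonisation.

Glucose differences will be attributed to microbiota source only if pre-diet sequencing shows donor-specific variants near donor levels and few native ones. Total counts will not qualify, because they recover without any transfer.

Both directions will first be piloted for four weeks. Despite antibiotics, gavage sometimes works only one way, and co-housing is an unproven remedy.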